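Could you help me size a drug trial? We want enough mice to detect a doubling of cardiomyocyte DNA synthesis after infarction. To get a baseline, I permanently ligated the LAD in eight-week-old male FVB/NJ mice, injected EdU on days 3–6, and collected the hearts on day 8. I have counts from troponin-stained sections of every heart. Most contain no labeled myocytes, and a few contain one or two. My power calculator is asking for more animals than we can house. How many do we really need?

The usual approach is to enter the pilot mean and variance into a calculator, but your pilot probably preceded the response. EdU marks only cells replicating shortly after each dose. In these mice, cardiomyocyte DNA synthesis peaks around days 12–15, and first-week injections capture roughly a tenth as much or less. You need a new baseline first.

1. Ligate a small cohort and include shams. Inject 200 µg EdU intraperitoneally daily on days 12–15, then harvest on day 17. The evidence for the exact peak is thin, so check neighboring four-day windows if you can, with the same dose and two-day harvest delay.

2. Cut five sections, 500 µm apart, starting at the ligature. Mark cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe, ideally 20 probe pairs, then develop the EdU. Cytoplasmic troponin staining lets adjacent interstitial nuclei pass as myocytes.

3. Calculate 100 × double-positive nuclei / all probe-positive nuclei for each zone. Expect only about 0.5% in the border and 2% among survivors within the infarct. Sham and remote myocytes should be nearly negative, while labeled interstitial cells confirm delivery.

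4. Count roughly 5,500 border or 1,300 infarct nuclei for a 20% counting error. That error is about 1/√k for k positives, which explains why your present counts are so noisy.

5. Take the new between-mouse standard deviation, s, and the difference you want to detect, d. For a doubling, d equals the control mean. About 16 × (s/d)² mice per group gives 80% power at a two-sided 5% level. Add animals for surgical losses, small-sample uncertainty, and greater variance under treatment.

6. Before the full trial, pilot staggered four-day windows across three weeks with the drug, since a shifted peak can mimic a changed response.

Describe the endpoint as DNA synthesis, because EdU cannot establish division.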